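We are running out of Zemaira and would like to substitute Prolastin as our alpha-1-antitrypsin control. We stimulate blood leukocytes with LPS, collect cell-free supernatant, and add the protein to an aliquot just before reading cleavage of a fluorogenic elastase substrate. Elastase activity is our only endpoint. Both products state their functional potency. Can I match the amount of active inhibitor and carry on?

Yes, match them by functional potency. This substitution becomes a problem when filtrates from antitrypsin-treated cells are used to suppress LPS-induced IL-1β, an effect that tracks the free Cys232 thiol scarce in Prolastin. Your endpoint is direct elastase inhibition, which uses the reactive center loop and does not require that thiol to be free.

Dilute both products to equal active concentrations in the same buffer, and titrate them against a fixed amount of elastase as you would for any new lot. Confirm that your working dose gives full inhibition, then continue.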